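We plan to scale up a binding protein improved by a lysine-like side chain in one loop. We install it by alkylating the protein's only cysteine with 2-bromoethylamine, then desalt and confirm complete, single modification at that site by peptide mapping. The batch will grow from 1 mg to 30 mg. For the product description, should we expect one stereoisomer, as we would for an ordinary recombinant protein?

The common worry with cysteine chemistry is damage to native disulfides, but a protein with one cysteine has no internal disulfide to damage.

A subtler issue is whether the reaction alters the backbone along with the side chain. The same lysine mimic can be made by adding cysteamine to dehydroalanine, and that route gives a D/L mixture invisible to mass measurement. This is one possible reason why such an adduct's gain can fail to carry over to encoded lysine.

That mixture arises because the alpha carbon loses its stereocenter along the way. Your reagent makes its new bond at sulfur and leaves the alpha carbon's bonds intact, whatever the batch size.

Expect a single stereoisomer, with the L configuration that translation supplied. Describe the residue as S-aminoethyl-L-cysteine and run the larger batch with your usual checks. No epimer analysis is needed.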